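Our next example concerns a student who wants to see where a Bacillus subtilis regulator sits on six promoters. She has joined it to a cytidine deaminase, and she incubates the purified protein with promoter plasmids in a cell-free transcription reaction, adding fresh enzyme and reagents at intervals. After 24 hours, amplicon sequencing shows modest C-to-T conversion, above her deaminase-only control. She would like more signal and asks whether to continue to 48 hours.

Recall when waiting backfires. In growing bacteria, editing can peak near one day and then drop, probably because cells with fewer mutations outgrow the edited ones. Now look at her material. These plasmids are in a tube where nothing divides, so unedited molecules have no way to take over.

She should go ahead and extend the incubation. With steady activity, the converted fraction should roughly follow 1 − exp(−kt), and if activity fades it will level off. She should run the control equally long, because background accumulates too.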